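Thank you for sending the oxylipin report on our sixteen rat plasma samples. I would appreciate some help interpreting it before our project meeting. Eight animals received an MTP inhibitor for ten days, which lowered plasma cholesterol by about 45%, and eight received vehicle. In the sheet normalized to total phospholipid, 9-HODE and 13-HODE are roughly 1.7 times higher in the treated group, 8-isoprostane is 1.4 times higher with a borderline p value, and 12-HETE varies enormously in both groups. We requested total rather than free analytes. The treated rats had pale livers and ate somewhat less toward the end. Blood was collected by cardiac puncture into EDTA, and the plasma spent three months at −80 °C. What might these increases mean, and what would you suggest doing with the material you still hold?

The increases most likely come from the normalization. MTP inhibition lowers plasma phospholipid along with cholesterol, and a 45% fall would make an unchanged analyte appear 1.8 times higher. Please compare phospholipid and oxylipins per mL first, as the HODEs may be flat and 8-isoprostane even lower. Report both ways, since flat values per mL could mean fewer but more oxidized lipoproteins, leaving exposure unchanged despite the lower cholesterol.

With the remaining plasma, I would measure total linoleate and arachidonate, then α-tocopherol if volume allows. Higher HODE per linoleate and 8-isoprostane per arachidonate would support real oxidation, which is plausible because MTP inhibition causes fatty liver and impairs vitamin E transport.

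The 12-HETE scatter probably reflects platelet activation during cardiac puncture, which thromboxane B2 in an unhydrolyzed aliquot would help confirm.

For the meeting, I would describe increased oxidation as unproven and propose pair-fed controls next time.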